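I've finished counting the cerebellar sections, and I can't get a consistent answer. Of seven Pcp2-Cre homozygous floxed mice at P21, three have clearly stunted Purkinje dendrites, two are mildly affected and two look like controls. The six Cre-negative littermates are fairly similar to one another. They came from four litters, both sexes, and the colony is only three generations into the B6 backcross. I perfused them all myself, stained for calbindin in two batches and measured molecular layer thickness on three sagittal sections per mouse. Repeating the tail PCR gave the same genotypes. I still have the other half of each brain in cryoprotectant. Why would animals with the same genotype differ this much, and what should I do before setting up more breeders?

My best bet is that deletion differs between animals in extent or timing. The commonly used Pcp2-Cre lines recombine largely after birth, while dendrites are growing, so a few days' delay or lingering protein can change the P21 phenotype considerably. Tail PCR won't reveal this. If deletion is patchy, score confirmed knockout cells or look again at five to six weeks.

Next comes unnoticed germline recombination. Many assays read a flox/null mouse as flox/flox, and having only one allele left to delete could explain your severe group. Run a deletion-specific PCR on all thirteen tail samples and the parents. A strong band suggests an inherited null, particularly in a Cre-negative mouse, and I would replace the Cre parent transmitting it. If both parents carried Cre, check transgene dosage too.

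Background modifiers are also plausible at N3, even with uniform controls, because they may only matter once the gene is gone. The fix is further backcrossing, ideally marker-assisted.

Start by plotting each mouse by litter, sex, body weight and staining batch, and run that PCR. Then section the remaining halves and stain them in one batch for calbindin and your target protein. Without a good antibody, use an in situ probe against the floxed exon. Score the fraction of target-negative Purkinje cells and remeasure thickness blind, in the same lobule at a matched distance from the midline, since position and oblique cuts both distort it. Count Purkinje cells too, because cell loss also thins the layer.

If severity tracks the deleted fraction, you have your explanation. If deletion is uniformly complete, check it around P10 to P14 before blaming background, since late deletion can look complete by P21.

Hold off expanding until those results are in, but keep the backcross going. Then breed with Cre from one parent only, genotype for the deleted allele routinely, and report all seven mutants, including the normal-looking ones.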